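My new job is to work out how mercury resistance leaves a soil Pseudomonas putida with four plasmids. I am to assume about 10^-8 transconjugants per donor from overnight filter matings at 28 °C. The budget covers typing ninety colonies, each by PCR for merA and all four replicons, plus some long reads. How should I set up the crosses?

Spontaneous mutants are the obvious fear at this frequency, but recipient mutants will lack merA, and I can check a chromosomal marker to exclude donors that escape counterselection.

What bothers me more is inferring a route from such scarce survivors. When almost nothing gets through a selection, what does may be a collection of different accidents, and the host that I catch them in may affect which I see. More colonies from that host would only repeat its bias.

Here the accidents could be merA hopping onto a conjugative plasmid, or two plasmids fusing. Ninety colonies of one type might persuade me that there is one route when there are several. Recipients can skew the products from a Salmonella donor, even between recA⁻ E. coli strains. Nobody knows why, and other labs' results are mixed, so for Pseudomonas it is only a suspicion that I need to test.

I'll choose three counterselectable laboratory recipients of different lineages and split each of four independent donor cultures among them. That allows thirty colonies per recipient, spread across matings, enough for a 95% chance of seeing a 10% class in that recipient if the colonies are independent. I'll tabulate the recipients separately and compare long reads of each product with the donor's plasmids.

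Then I'll transform each product into one plasmid-free host and mate it again, into both a common recipient and its original one. A large rise in frequency would suggest a rare rearrangement followed by efficient conjugation, while no transfer would point to a missing helper.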